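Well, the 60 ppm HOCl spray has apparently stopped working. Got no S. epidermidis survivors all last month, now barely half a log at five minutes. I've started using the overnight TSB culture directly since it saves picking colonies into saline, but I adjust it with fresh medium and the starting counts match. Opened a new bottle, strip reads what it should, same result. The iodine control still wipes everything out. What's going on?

The TSB is almost certainly using up your chlorine. Its peptides and amino acids react with HOCl within seconds, and 60 ppm leaves little in reserve. Your strip tests the spray before that happens, and the iodine control probably has far more active ingredient to spare.

Go back to colonies in saline, or spin down the overnight culture at about 4,000 g for ten minutes, wash twice, and adjust in saline.

To confirm, test washed and unwashed cells from one culture side by side, checking free chlorine after mixing. Washing should restore both the reading and the kill. If it doesn't, check for clumps and compare with plate-grown cells.

Keep the broth result, because it suggests the spray will struggle on dirty surfaces too. If it's meant for wounds, also test with 2 g/L peptone plus 0.3 g/L albumin (final concentrations), a rough stand-in for peptide-rich acute exudate.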